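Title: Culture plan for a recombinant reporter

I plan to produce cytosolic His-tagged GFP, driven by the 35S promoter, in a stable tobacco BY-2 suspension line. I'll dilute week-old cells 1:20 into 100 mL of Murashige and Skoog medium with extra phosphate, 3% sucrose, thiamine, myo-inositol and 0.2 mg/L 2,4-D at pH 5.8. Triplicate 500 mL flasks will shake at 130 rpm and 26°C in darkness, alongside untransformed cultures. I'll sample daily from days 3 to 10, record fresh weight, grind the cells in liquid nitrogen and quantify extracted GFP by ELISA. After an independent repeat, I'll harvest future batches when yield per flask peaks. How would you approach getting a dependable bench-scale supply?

A dependable supply mostly depends on whether the medium and handling suit both the cells and the protein. The pH of 5.8 would partly dim GFP, and plant culture medium can contain proteases, but your protein stays in the near-neutral cytosol. Darkness is also harmless, since BY-2 cells live on sucrose and the chromophore needs oxygen rather than light. Shaking 100 mL in a 500 mL flask at 130 rpm should provide adequate aeration.

Besides sustaining division, 2,4-D can influence the 35S promoter through its auxin-responsive element. Your dose is the normal maintenance level and is the same in every batch, so any effect is built into the time course. The extra phosphate supports rapid growth, while the medium's EDTA and metal salts have little opportunity to affect an intracellular His tag.

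Grinding releases vacuolar acids, proteases and phenolics, which can act once the powder thaws. Folded GFP is quite resistant to proteolysis, however, and BY-2 is a relatively mild source material, so ordinary cold, buffered extraction should suffice. Plant autofluorescence will not affect a standard ELISA, and the untransformed cultures will reveal antibody cross-reactivity. The ELISA can count nonfluorescent molecules, but GFP generally matures well at 26°C, so I would not expect this to distort the harvest choice much.

Fresh weight rises partly through water uptake as cells enlarge, which could make yield per gram misleading. Choosing by yield per flask avoids that. Daily sampling reduces culture volume, but small samples should change aeration only modestly. Days 3 to 10 should span rapid growth through stationary phase, and the independent repeat will show whether the peak holds.

I would go ahead as planned and harvest at the reproducible peak. I am fairly confident that none of these risks is large enough to justify a change at bench scale.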